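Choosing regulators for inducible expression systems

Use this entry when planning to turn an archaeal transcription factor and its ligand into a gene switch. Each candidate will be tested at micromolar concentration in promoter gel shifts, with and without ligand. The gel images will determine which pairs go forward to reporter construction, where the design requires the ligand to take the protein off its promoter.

1. Run each promoter beside unrelated DNA of similar length, at equal input, with and without ligand. Free probe alone could select the wrong pair: His-tagged Csa3 precipitates with either DNA, and cA4 raises free probe while the soluble complex persists.

2. Image the whole gel. Divide free, complex, well and smear signals by the DNA-only total, and subtract their sum from one to get the missing fraction. Within-lane percentages conceal losses.

3. Advance pairs with specific binding, clear wells, conserved signal and a gain matched by lost complex. These show release.

4. Test solubility if complex holds while well or missing signal falls, or if unrelated DNA responds similarly. Either pattern could reflect reduced precipitation.

5. Wherever precipitate forms, spin and check protein and DNA recovery, since losses make nominal concentrations wrong. Titrate both DNAs in cleared solution with no ligand, excess ligand and a nonbinding analogue.

6. Divide promoter Kd with ligand by Kd without it. Build reporters for these remaining pairs only if the increase exceeds replicate error and the analogue's effect.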